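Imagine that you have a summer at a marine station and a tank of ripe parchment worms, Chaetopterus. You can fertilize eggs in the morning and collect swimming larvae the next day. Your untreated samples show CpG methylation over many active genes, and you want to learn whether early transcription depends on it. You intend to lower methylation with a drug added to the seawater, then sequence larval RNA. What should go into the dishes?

The usual approach is to borrow a potent inhibitor from mammalian work and raise the dose until methylation halves. The flaw is that your embryos may die long before that happens. In the annelid Owenia, decitabine stops the first division, 5-azacytidine wrecks development without measurable demethylation, and zebularine, the usable analog, removes only a few percent. In the anemone Nematostella, all three are toxic, yet the non-nucleoside GSK-3484862 removes most methylation without visible harm. We cannot predict where your worm falls.

So, first, test several compounds together, with matched solvent controls. Include zebularine at 10, 25, 50 and 100 µM, and GSK-3484862 near 5 µM, although it remains unproven in annelids.

Second, score first cleavage, gastrulation, survival and size, plus the gut, apical organ, ciliary band and chaetae wherever controls have them. Keep arrested or disorganized embryos in a separate column from patterned but stunted larvae.

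Third, measure methylation, because deformity cannot tell you it fell. Use shallow enzymatic methyl sequencing with conversion controls on three or more independent crosses. Divide methylated CpG calls by all CpG calls. Control minus treated gives each cross's absolute loss, and dividing by the control gives relative loss. Report both.

Fourth, plan roughly 8(s/d)² + 2 crosses for 80% power, where d is the expected loss and s is the standard deviation of paired differences. If they are equal, you need ten.

Fifth, choose the lowest dose giving reproducible loss with gastrulation and body plan intact. A small loss in undersized larvae can qualify.

Sixth, confirm that loss globally in the main experiment. Analogs demethylate scattered sites, so no region need reach significance.

Finally, ask whether responding loci were methylated in controls. If they were not, suspect indirect or off-target effects. Count transposable elements too, separating intergenic copies from those inside genes. A causal claim will still require independent evidence, such as genetic disruption.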